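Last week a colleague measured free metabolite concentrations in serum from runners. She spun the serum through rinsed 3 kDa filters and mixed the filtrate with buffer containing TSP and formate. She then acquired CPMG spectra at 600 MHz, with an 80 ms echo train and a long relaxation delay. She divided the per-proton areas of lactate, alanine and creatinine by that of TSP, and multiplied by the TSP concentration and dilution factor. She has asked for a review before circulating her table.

CPMG spectra are recorded after a train of echoes, during which signals from slowly tumbling molecules decay while those from small, free molecules mostly survive. In whole serum, a metabolite that binds briefly to protein shares some of that rapid decay, and its peak becomes smaller and broader. Estimating totals then calls for scaling each concentration according to its excess linewidth, measured against a protein-free standard and adjusted for shimming with formate.

Her samples passed through 3 kDa filters, which retain albumin and the other binding proteins. The metabolites in her tubes therefore have no protein to exchange with, and neither does TSP. Her peak areas reflect what is in the filtrate. Applying a linewidth factor would merely add fitting noise, and it could reveal nothing about material left on the filter.

Her calculation is the right one for the free concentrations she wanted. Rinsing removes the filters' glycerol, the long delay allows longitudinal recovery, and she has accounted for proton numbers and dilution. She can circulate the table as it stands, describing the values as concentrations in serum ultrafiltrate.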